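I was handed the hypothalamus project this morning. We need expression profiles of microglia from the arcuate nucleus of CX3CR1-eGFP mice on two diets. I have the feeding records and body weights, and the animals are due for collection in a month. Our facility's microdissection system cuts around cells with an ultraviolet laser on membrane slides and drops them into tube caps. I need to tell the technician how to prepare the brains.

Whichever laser does the collecting, I still have to see green cells in a dehydrated section. If I request ordinary fresh-frozen brains, I will probably struggle to find them. If I request fixation, I will lose RNA from an already tiny input.

So the important instruction is sucrose before freezing, with no aldehyde. I cannot count on rescuing brains afterwards. I will ask for perfusion with 20 ml of PBS and then 20 ml of 20% sucrose in PBS, a refrigerated night in 30% sucrose in PBS, and freezing in isopentane at −40 °C. That should carry the fluorescence through ethanol and xylene while allowing an RNA integrity number above 8.

What remains uncertain? The procedure was established in a single laboratory using glass slides and infrared capture. My membranes may add background, and ultraviolet cutting can damage material along the cut. I will run a spare mouse first, view fully dried 8-µm sections on our instrument, and check integrity in the remaining tissue. I will also confirm that collected cells yield a usable library.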